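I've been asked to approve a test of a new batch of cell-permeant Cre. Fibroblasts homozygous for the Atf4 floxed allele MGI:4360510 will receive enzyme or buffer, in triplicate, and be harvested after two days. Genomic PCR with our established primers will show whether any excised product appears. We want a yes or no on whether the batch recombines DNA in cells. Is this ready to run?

PCR's preference for shorter products would worry most people, but we aren't estimating a percentage.

What catches my eye is that the buffer wells are engineered cells too. A control that already shares the treatment's outcome can hide it, and this allele is reported to be null without Cre because its cassette disrupts the first splice donor. Judged by ATF4 protein, a perfectly good enzyme could look dead.

For that to mislead me, though, the readout must depend on gene expression. Ours is the removal of DNA between loxP sites, which faulty splicing neither causes nor prevents. These cells may well lack ATF4 already, and the answer will be the same.

I'll approve it as written. An excision band in the enzyme wells, absent with buffer, means that the batch is active.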